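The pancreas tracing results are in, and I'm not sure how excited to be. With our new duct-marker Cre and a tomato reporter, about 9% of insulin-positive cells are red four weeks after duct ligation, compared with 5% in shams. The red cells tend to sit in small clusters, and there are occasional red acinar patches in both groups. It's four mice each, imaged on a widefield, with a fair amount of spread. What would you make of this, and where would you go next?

I'd be cautious. Red clusters and acinar patches in shams suggest your Cre labelled embryonic progenitors, and 9% versus 5% in four variable mice could easily be noise. I'd go in this order:

1. Reimage existing sections by confocal with nuclear and membrane stains, since widefield can merge red ducts with adjacent beta cells. Count blind, treat each mouse as one replicate, and compare ligated tail with unligated head.
2. Examine neonatal and unoperated adult pancreas. Red islets at birth confirm developmental labelling, while Cre RNA in adult beta cells, including after ligation, indicates direct labelling. Check blood and muscle against Cre-negative reporter littermates too. Red cells in both would suggest a brief Cre pulse before the pancreas formed, which can happen even with a gene that is duct-specific in adults.
3. If the difference survives, use an inducible duct line such as Hnf1b-CreER, with several weeks of tamoxifen washout, no-tamoxifen controls and groups sized from your observed spread. Such tracing mostly shows little or no duct contribution after ligation.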